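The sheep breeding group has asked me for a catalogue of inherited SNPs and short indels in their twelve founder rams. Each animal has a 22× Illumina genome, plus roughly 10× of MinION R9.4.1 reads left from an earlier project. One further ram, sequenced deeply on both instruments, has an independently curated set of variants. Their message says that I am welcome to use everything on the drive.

A quick catalogue made by feeding everything to a joint caller would probably include spurious repeat indels and miss real ones, with perhaps twice the total mistakes of Illumina alone. At 22×, the short reads are already adequate. Sparse R9.4.1 reads muddy them with inconsistent alleles, even for a network trained on that mixture.

My default is therefore Illumina only. I would combine platforms for a ram below about 15× Illumina, or reconsider for SNPs if Nanopore reached around 20×.

Those boundaries come from limited human data, and not every lab sees the same pattern, so I need to check them in sheep. After confirming that the curated ram was not used in training, I will thin its reads to our depths and call each platform separately, then together. I will score SNPs and indels apart, overall and in homopolymers, tandem repeats and duplications. Then I will divide the joint error, 1 − F1, by that of the better single platform. Only a ratio under one will change my default.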